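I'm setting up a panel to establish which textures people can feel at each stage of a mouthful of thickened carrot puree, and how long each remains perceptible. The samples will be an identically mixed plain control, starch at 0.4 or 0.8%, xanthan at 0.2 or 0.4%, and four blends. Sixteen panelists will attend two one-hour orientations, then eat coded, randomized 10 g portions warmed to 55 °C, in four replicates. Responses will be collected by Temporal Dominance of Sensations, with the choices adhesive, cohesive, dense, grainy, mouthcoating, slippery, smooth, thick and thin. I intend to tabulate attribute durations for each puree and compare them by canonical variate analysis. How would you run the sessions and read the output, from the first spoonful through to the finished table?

Temporal Dominance of Sensations records only the one texture holding attention, whereas you want everything that can be felt. A puree can be thick, smooth and slippery at once, and mouthcoating may persist throughout yet be chosen only after swallowing. Your durations would understate perceptibility, unevenly across purees, and neither replication nor canonical variate analysis can recover the missing sensations.

Use Temporal Check-All-That-Apply instead. Keep the nine attributes, and spend the orientations on reference samples and on practising unchecking sensations as they fade. Serve all nine purees at 55 °C in balanced order, one replicate per session, with water rinses and breaks. Panelists start the clock at intake, keep every applicable attribute checked, mark swallowing, and stop when nothing remains.

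Plot the proportion selecting each attribute over time to see early, middle and post-swallow textures. Sum each attribute's checked seconds per evaluation, compare purees with panelist as a random effect, and run the canonical variate analysis on those durations. Tabulate mean onset, offset and duration, with standard errors, for each puree and attribute.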